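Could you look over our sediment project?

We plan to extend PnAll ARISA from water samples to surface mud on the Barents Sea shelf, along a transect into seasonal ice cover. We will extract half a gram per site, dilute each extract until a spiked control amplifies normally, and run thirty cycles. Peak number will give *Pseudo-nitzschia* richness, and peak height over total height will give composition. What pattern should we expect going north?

Most people would worry about PCR inhibitors in mud, but your spiked control covers that.

I would look instead at your reliance on one identifier while the surrounding population changes. A marker's reputation depends on which bystanders were present when it was tested. Bring in new ones and some may register as the target. A genetic label selective for touch-sensing Merkel cells in mouse skin, for instance, can light up mostly other cells in the mouth, and their activity passes for Merkel activity.

Your new bystanders are cold-water diatoms settling from above. I suspect they will add peaks northwards and depress the true species' shares, imitating an ecological trend. I can't promise that in mud, where DNA survival also matters, so sequence the common products from both ends of the transect.

In Arctic water and ice, these primers are known to amplify *Fragilariopsis oceanica* at 190 bp, and unidentified peaks may belong to other polar genera. Check for that product first. Then build a verified size list for your sediment, and base both richness and the denominator on confirmed *Pseudo-nitzschia* alone. Report *F. oceanica* and unassigned peaks separately, as shares of total signal, and see whether any northward trend survives.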